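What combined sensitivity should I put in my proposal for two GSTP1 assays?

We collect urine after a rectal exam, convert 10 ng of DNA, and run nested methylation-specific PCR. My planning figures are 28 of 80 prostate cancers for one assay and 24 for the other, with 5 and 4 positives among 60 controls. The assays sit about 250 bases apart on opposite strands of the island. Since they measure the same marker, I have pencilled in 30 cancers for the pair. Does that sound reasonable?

The 10 ng input is what stands out. Once divided, it may supply only hundreds of copies per target, few from tumor. Fragmentation and conversion give your assays separate templates, so they can detect substantially different men. A rectal exam does not eliminate dropout, and nesting cannot amplify missing molecules.

I would write about 39. Independence gives U = 28 + 24 − (28 × 24)/80 = 43.6. Keeping 70% of the gain over your better assay, to allow for shared shedding, gives 28 + 0.7 × 15.6, or about 39. Even 44 is plausible. The same calculation predicts 7 or 8 positive controls, so state that cost too.

Run both assays on every sample, accept either as positive, and enter the stronger signal once in your panel.

That 70% is a thinly supported starting value, and some pairs prove largely redundant. Pilot patient urine, divide the observed gain by the gain expected under independence, and bootstrap patients for an interval. Keep both if the extra cancers justify the false positives, then recheck your panel's specificity.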